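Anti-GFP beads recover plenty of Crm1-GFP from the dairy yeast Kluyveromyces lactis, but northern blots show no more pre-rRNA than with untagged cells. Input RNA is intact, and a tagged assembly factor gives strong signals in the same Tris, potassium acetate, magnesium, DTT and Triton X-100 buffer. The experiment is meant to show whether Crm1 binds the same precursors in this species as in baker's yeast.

Suspect the buffer before inferring a species difference. In baker's yeast, it can lose all Crm1-bound pre-ribosomes while sparing assembly factor interactions. When even pre-40S and pre-60S cargoes are missing, the negative is uninformative.

Try the entire exportin formulation, which contains 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. Replacing Triton alone may not help.

Chill cells for five minutes with 0.1 mg/ml cycloheximide, and keep that concentration during lysis in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA and 1 mM DTT. Add 500 µl phosphate buffer with RNase inhibitor to 15 A260 units in 250 µl, bringing NP-40 Alternative to 0.2%. After two hours on 25 µl beads at 4°C, wash four times in phosphate buffer with 0.2% NP-40, then recheck bait and RNA.

These conditions recover 35S, 27S and 20S from baker's yeast without extra Ran. The evidence is slim and does not cover K. lactis, so process half your extract in the old buffer alongside.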